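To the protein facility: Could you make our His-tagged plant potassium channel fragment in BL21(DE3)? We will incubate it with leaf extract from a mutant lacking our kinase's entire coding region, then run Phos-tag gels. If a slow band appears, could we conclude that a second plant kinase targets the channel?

Reply: Residual activity of your kinase is the usual objection, but a complete deletion excludes it.

Your inference does treat our production strain as neutral, and routine backgrounds can generate effects that get credited to something else. In Vibrio, a deletion used to ease handling can make a nearly ineffective regulator look like a repressor, for unknown reasons. If our strain supplied your band, you would be hunting a plant kinase that needn't exist.

So you couldn't conclude that yet. A channel fragment with no kinase domain can come from BL21(DE3) already phosphorylated, probably by the bacteria, though how commonly is unknown. We will compare your batch with and without phosphatase on Phos-tag. If it is already shifted, we will treat it with alkaline phosphatase and repurify it on Ni-NTA. Please include a complete reaction stopped at time zero, and count only a rise above that as activity in the mutant extract.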